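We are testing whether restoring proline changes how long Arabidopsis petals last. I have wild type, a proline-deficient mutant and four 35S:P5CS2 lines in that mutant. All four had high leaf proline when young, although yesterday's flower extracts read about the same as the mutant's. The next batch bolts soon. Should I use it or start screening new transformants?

Use it, because the transgene is probably going silent around flowering and replacements may do likewise. Mild salt can restore floral proline. Give 100 mM NaCl (5.84 g per liter) twice weekly from flowering onset until scoring ends, keeping salted and unsalted sets of every genotype. Compare against salted mutants, since salt has effects of its own. Evidence is limited, so assay at least three inflorescence samples per group. Interpret petal lifespan only in flowers formed during treatment, and only if salted transgenics clearly exceed salted mutants in proline and approach unstressed wild type.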